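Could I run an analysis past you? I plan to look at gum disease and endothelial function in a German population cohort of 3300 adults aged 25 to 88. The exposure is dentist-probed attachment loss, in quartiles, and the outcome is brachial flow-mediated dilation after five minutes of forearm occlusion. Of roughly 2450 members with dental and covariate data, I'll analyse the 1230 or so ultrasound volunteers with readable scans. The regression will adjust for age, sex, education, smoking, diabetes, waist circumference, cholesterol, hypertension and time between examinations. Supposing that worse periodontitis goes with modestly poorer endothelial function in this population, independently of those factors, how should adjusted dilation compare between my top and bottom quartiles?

With only about half of your eligible members contributing scans, selection is the first thing I would weigh. Volunteers with readable images may well be younger, leaner and healthier than the rest. However, selection on age, waist, smoking or education is largely handled by having those terms in your model. To erase or reverse the association, inclusion would have to depend appreciably on both gum disease and endothelial function beyond those covariates. People don't know their own dilation, and readability mostly reflects anatomy and movement, so slight attenuation is more plausible than reversal. Weighting by probability of inclusion among the 2450 would be a reasonable check.

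The procedures also do more than measure. Probing inflamed gums can cause brief bacteraemia, but it is a much smaller insult than periodontal treatment and should matter little unless scanning follows immediately. Cool gel, transducer pressure and cuff discomfort can alter arterial tone or apparent diameter, but they should do so similarly across quartiles. Your forearm cuff also keeps the imaged segment out of the ischaemic region, so the response remains largely endothelium-dependent.

Finally, percentage dilation depends on resting diameter, with wider arteries dilating proportionally less. Sex, age and waist account for much of the systematic variation, and hiding your effect would require distinctly narrower arteries in the top quartile after adjustment. There is little reason to expect that, and you can check it from the same scans.

On your supposition, adjusted dilation should be modestly lower in the top attachment-loss quartile than in the bottom, with the middle quartiles probably in between. With about 300 people per quartile and a residual standard deviation of roughly 3 to 4 percentage points, the contrast will have a standard error of around 0.3 to 0.4, allowing for the overlap with age. A one-point deficit should usually be detectable, whereas a few tenths could have an interval spanning zero.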